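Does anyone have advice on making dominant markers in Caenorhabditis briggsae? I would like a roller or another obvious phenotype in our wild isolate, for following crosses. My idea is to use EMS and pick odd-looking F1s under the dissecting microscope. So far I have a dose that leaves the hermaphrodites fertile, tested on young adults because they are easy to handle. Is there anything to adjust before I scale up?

Switch to synchronized L2 parents, and recheck fertility at your dose. Find the stage by watching for the first molt, when pumping pauses. EMS damage can wait several divisions before becoming a mutation, so treated adults tend to produce apparently mosaic F1s, which may roll without ever giving rolling offspring. In young larvae, those divisions occur in the parent's germline, and jackpots are much smaller than you would expect.

This rests on limited C. elegans evidence, so verify it in briggsae by dividing the candidates with mutant F2 by all fertile candidates.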